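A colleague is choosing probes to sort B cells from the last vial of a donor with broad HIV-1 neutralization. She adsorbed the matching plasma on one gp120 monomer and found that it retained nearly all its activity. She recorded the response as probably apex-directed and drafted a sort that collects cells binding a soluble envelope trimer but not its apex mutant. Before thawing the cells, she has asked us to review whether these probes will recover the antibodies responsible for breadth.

Keep the vial frozen until the N332 glycan supersite has been tested. Something like half of broad plasmas dependent on that site may be poorly depleted by monomers. If this donor is one of them, the relevant cells would probably bind both proposed probes, and her gate would discard them.

The decisive addition is a set of single and double supersite glycan knockouts in pseudoviruses the plasma neutralizes. Doubles matter because a nearby glycan can substitute for a missing one. She should calculate parental ID50 divided by knockout ID50 and seek values above two in at least four backgrounds, preferably from different subtypes.

In the same run, she should test apex positions 160, 166, 169 and 171, as N160 alone misses some apex responses. Interface mutants can follow if activity is unexplained.

She should also repeat the adsorption for three or four rounds with separate gp120s from several sensitive strains. A control-to-treated ID50 ratio above two counts as depletion, assessed across a cross-clade panel. Weak depletion provisionally argues against only the CD4-binding site, while strong depletion would not exclude the apex or interface.

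Any membrane-proximal gp41 signal needs confirmation by peptide competition against HIV-1. Any CD4-binding-site signal needs a functional check, such as competing neutralization with a resurfaced core.

She can then choose probes from the median titer loss and the share of viruses affected at each site. Consistent N332 losses justify a trimer paired with its supersite knockout, despite the failed adsorption. Mixed or undefined results favor a wider sort followed by neutralization screening. The isolated antibodies will provide the proof.

Resistance to depletion has not appeared consistently across laboratories, so she should compare the two assays for this donor and her others.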